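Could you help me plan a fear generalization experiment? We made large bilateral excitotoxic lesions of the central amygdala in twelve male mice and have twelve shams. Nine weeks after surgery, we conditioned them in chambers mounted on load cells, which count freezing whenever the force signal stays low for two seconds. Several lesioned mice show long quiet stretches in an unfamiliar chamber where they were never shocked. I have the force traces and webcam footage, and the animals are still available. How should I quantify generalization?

First establish what those quiet stretches are, using synchronized video and EEG in the chamber. The central amygdala is mostly GABAergic, and destroying it can make mice epileptic within one to two months, probably by disinhibiting the posterior basolateral amygdala. Unfamiliar surroundings appear to provoke the seizures. A load cell counts fear, motionless seizures and postictal suppression alike, so a generalization index could mix all three.

1. Have someone blind to group review the footage, including transfers. Use modified Racine stages: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Check for unexplained deaths in the colony.
2. Fit both groups with frontal and parietal skull screws and a cerebellar reference, since video misses subtle events. After recovery, sample at 1 kHz through several home-cage days, the transfer and a test in another unfamiliar chamber. The transfer and test matter most, because a mouse can look normal at home.
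3. Put the force traces and EEG on one clock. Inspect every quiet stretch for spikes and for high-amplitude discharges followed by flattening, which mark generalized seizures. Set thresholds from baseline and sham recordings.
4. Report seizure incidence, then calculate freezing with and without ictal and postictal time. End each exclusion when the EEG recovers, and remove that time from the denominator too.
5. To ask what the intact nucleus does, use acute reversible inhibition or earlier testing. Keep the EEG, since neither is known to be seizure-free.

Any remaining difference could still reflect chronic epilepsy, and a short clean recording can miss sporadic or deep events. The evidence for novelty as a trigger is thin, so compare your own home-cage and chamber recordings. For now, report increased immobility after the lesion, with seizures as a possible cause.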